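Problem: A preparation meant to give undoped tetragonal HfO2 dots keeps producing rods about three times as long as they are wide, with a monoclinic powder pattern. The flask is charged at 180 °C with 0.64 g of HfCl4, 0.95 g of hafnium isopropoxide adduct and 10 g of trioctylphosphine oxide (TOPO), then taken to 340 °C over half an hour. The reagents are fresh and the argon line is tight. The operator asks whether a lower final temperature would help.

Likely cause: The precursors are present during the half hour of heating. Nucleation is thought to begin above roughly 200 °C, under conditions that favor elongated monoclinic crystals. Lowering the endpoint leaves the mixture in that same range. The explanation is inferred, although the dependence on heating procedure is reproducible at this scale.

Correction: Keep your quantities, but combine the two dry solids in a glovebox and seal them in a glass transfer vessel. Take the degassed TOPO by itself to 340 °C under argon. Only then pour in all the powder, stirring rapidly and maintaining an outward argon flow. A shield and hood are essential because corrosive, flammable fumes can appear suddenly. For slightly finer particles, add at 390 °C, which still gives the tetragonal phase. Begin with two hours at temperature and adjust using aliquots. Wash with acetone after cooling to about 80 °C.

Verification: Repeat the diffraction and size a few hundred particles by low-dose TEM. Expect rounded dots of roughly 4 nm with an aspect ratio near 1.3. At 2 or above, check the temperature during addition.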